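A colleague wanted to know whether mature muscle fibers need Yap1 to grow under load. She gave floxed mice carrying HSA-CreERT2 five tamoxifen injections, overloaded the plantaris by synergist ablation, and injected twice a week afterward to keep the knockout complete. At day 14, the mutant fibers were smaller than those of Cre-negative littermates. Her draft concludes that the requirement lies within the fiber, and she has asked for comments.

That conclusion could blame existing fibers for a progenitor defect. Overload activates satellite cells, whose differentiating progeny switch on HSA, so the later injections may have deleted Yap1 there too, probably before fusion. Impaired fusion alone can stunt growth. Repeat the experiment with tamoxifen ending two weeks before surgery, and measure any expression that fusion restores by in situ hybridization instead of suppressing it. Because the evidence is indirect and laboratories disagree, check sorted myogenic cells, including differentiating ones, for recombination at days 3–7.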